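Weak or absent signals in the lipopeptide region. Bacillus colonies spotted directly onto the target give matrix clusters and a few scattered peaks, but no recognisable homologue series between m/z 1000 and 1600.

The likeliest cause is ion suppression from too much biomass, salt and agar, so try a colony wash. Vortex a 1 µL loopful in 50 µL of 70% acetonitrile with 0.1% TFA and spin it down. Mix the supernatant, neat and diluted tenfold, 1:1 with CHCA (10 mg/mL) and spot 1 µL.

On the same target, run surfactin at about 10 µg/mL, both alone and spiked into a wash. That separates the main causes:

1. If the standard works alone but disappears in the wash, suppression remains. Dilute further or desalt with a C18 tip.
2. If the spike shows but the unspiked wash is empty, the colonies are making little. Grow them on Landy agar or PDA at 25 to 30 C and sample at 48 and 72 hours. Include a known producer, such as B. velezensis FZB42, because even reference strains with the gene clusters can be blank. B. subtilis 168 makes none because its activating enzyme, Sfp, is defective, and the B. pumilus and B. licheniformis type strains may also show none.
3. If the standard alone fails, suspect the matrix or settings. Make fresh matrix, use positive reflector mode, deflect ions below about m/z 600 and raise the laser power gradually.

Look for surfactin sodium adducts at 1030.6, 1044.7 and 1058.7, and fengycins around 1435 to 1545.

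If washes stay blank, acidify cell-free broth to pH 2, chill overnight, and extract the precipitate with methanol for MALDI or LC-MS.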